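When you induce blood-brain barrier leak in C57BL/6 mice with lipopolysaccharide (LPS), a single evening injection may leave no useful window between too little fluorescein leak at 3 mg/kg and deaths at 5 mg/kg. Raising the dose to strengthen a weak signal can therefore cost animals without giving you a usable model.

In two-month-old C57BL/6J males, two evening doses of 2 mg/kg a day apart produce fluorescein leak in the cortex, hippocampus and cerebellum, and limited evidence suggests that deaths are rare. Morning dosing gives less leak. The evening leak depends on microglia or other cells sensitive to PLX3397. Why two doses would outperform one is unknown, and total dose or elapsed time could matter instead of repetition.

Here is one way to run the regimen.

1. Keep mice on a 12-hour light/dark cycle. Prepare O55:B5 LPS at 0.5 mg/mL in PBS, thawing stocks at most twice.
2. Inject 2 mg/kg intraperitoneally one hour after lights-off (ZT13), under red light. Repeat the next evening using the first day's weights. Give controls PBS at the same times.
3. Twenty-four hours after the second dose, inject 100 µL of 100 mg/mL sodium fluorescein subcutaneously. This regimen gives no visible Evans blue leak and no detectable increase in entry of 3 or 70 kDa dextrans.
4. After 45 minutes, anesthetize, collect serum, perfuse and dissect. Calculate uptake as fluorescein per gram of tissue divided by fluorescein per microliter of serum.

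A single injection is still right if it already gives you reproducible, survivable leak. It is also right when you are studying a first exposure, such as early cytokine release, because a second dose would change the question.

Results with these regimens differ between labs, so check them with your own LPS lot and mice, whatever their strain, age or sex. Under approved humane endpoints, run a small pilot at ZT13 comparing one injection (your usual dose, or 4 mg/kg to match the total) and two daily 2 mg/kg injections, each with matched vehicle controls. Record survival and fluorescein uptake 24 hours after the last injection. If neither regimen works, check lighting, LPS potency and the assay before changing the dose. Keep the single injection if it gives survivable leak clearly above its controls. When only the repeated regimen does, use 2 mg/kg on two consecutive evenings instead of pushing a single dose higher.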